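Puromycin labelling is intended to show where a neuron makes protein. However, treating only the cell body can produce signal far down the axon, possibly because tagged proteins or the reagent move there. Axonal signal therefore need not mean axonal manufacture.

Similarly, a fluorescent reporter made in one root cell can leak into adjacent cells, giving a halo that resembles weak gene activity. Independent plant lines repeat the halo, because they share the construct. Both labels report places they have merely reached.

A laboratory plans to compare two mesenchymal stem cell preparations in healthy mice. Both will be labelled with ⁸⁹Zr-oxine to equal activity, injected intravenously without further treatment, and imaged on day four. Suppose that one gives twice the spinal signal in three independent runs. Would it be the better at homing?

Position is again being inferred after a label has had time to move, which exaggerates spread however often the experiment is repeated. Dying cells supply the travelling zirconium, and the spine displays the halo. The apparent winner might simply die faster.

Controls with killed cells can demonstrate this false signal, whereas deferoxamine removes most of it, with no apparent loss of label from live cells. Treat both groups with 50 mg/kg intramuscularly, starting 30 minutes before injection and continuing three times daily through day four. Deferiprone is the better agent for ⁶⁸Ga. Count marrow separately from bone at necropsy, and credit a homing advantage only if it persists under chelation.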